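Dear student,

Geneticists use enrichment tests to learn which regulatory proteins lose their binding sites when DNA varies. If they pool all the accessible DNA in a tissue, a protein important in just one cell type disappears among unrelated variants. They have to test cell type by cell type.

Cell biologists meet something similar with the signalling protein Rho. A regulator can block its activation at a cell's underside while an extract of the whole cell shows no loss. Either way, the interesting part is lost in the company it's measured with.

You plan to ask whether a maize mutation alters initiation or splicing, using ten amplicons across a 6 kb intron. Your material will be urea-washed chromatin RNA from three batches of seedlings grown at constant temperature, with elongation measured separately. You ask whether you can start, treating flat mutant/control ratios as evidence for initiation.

Your signal may have company too, since anything bearing the sequence gets counted, and a second contributor can hide the first. Nascent RNA is your responsive cell type or membrane pool. The remainder would be excised introns, or lariats, which may survive washing. These could go beyond dilution: if slowly degraded from the 5' end, their 3' excess could cancel the nascent gradient. You would mistake faster splicing for reduced initiation.

The evidence is indirect, from one plant gene, but please add total RNA from each harvest before starting. Look first at its control profile, calibrated across amplicons. A 5'-to-3' decline means degradation outruns elongation, so a rising total RNA ratio points to slower splicing. With a rising control, it points to faster splicing. Since your primers cannot isolate either pool, fit both ratio profiles together, including a lariat term and a retained fraction.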